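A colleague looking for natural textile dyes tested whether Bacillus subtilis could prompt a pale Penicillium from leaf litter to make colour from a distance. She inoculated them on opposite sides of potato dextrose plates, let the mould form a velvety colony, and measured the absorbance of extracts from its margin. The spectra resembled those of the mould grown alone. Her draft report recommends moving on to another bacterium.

Dropping this partner is premature. Heavy growth can conceal induction, conceivably by leaving each cell short of signal, and switching to minimal medium is unlikely to thin it enough. She should use a buffered agar base with no carbon or nitrogen added, start each organism on a separate 15 mm insert of its preferred medium, and measure the scant hyphae advancing towards the bacterium. The benefit is known only qualitatively, from different species. She must therefore confirm on mould-only plates that this Penicillium can leave its insert and that hunger alone does not colour it.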